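A challenge that has been continued or repeated often does less than one freshly applied. In infected cell cultures, a drug that neutralises acidic compartments can sharply lower virus yield when introduced during rapid replication, yet leave final yield untouched when present all along. The cells may compensate with time, although the sudden pH change could itself do the damage.

Similarly, a rotating rod can reveal clumsiness in mutant mice meeting it for the first time, and miss it in experienced ones, which have possibly learned to cope. In both fields, a negative result is ambiguous because of what preceded the measurement.

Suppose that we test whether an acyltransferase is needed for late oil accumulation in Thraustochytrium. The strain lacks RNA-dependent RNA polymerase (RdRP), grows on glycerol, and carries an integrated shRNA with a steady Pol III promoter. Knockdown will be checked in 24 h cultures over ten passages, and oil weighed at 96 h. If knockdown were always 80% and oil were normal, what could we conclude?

This null would also follow lengthy exposure, during which a treatment can lose its force. The hairpin matches the continuous drug, and normal oil matches the normal yield or the competent ride. The enzyme might have returned just when oil was being made, and be wrongly declared dispensable. Ten passages offer no protection, because they compare cultures of the same age. Unlike the mouse's hidden compensation, however, the suspected change can be read directly from the target transcript.

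In the related Schizochytrium, shRNA knockdown fades within a culture despite a steady promoter, possibly because no RdRP amplifies it. Early values there are provisionally reduced by about 20%, the gain from adding RdRP at 96 h. For Thraustochytrium, this justifies suspicion but supplies no number. Conclude only that oil was unchanged in a strain silenced at 24 h. Then measure target mRNA against the parent at 24, 60 and 96 h in three independent transformants. If repression weakens, try an added RdRP, and reassess the oil once late knockdown is confirmed.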